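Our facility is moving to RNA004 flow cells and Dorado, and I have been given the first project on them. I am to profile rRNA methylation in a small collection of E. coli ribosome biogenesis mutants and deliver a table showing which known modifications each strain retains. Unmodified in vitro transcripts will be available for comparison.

First I must put the wild-type parent through this exact setup, because that tells me which blanks can mean anything. With RNA002, Guppy and ELIGOS, at least one wild-type strain shows m6A2030 but not m6A1618, the three rRNA m5C sites or m4Cm1402. Even those results depend on the lab, and my chemistry and basecaller are different. I can't assume that the gaps persist or that they have been fixed.

For each site, I'll reduce every parental replicate to the mutant's read count and compare it separately with the unmodified transcripts. I'll borrow 20 reads as a floor and inspect 10 nucleotides on either side for offset or neighbouring signals. A mutant's blank becomes a candidate loss only if the parent is called every time and no neighbour explains it.

I'll follow up m6A candidates in both strains with SELECT qPCR, which doesn't depend on the flow cell. My table will have three categories, namely detected, candidate loss and undetermined, and I'm booking the parental runs first.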